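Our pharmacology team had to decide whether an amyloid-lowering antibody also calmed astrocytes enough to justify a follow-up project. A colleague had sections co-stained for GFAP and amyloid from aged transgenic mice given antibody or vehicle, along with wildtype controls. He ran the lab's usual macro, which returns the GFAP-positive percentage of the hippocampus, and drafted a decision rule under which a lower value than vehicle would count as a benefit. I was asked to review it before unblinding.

A GFAP image from these mice records two populations. Astrocytes near plaques form bright clusters, while those farther away may lose GFAP. The macro adds them together, so diseased animals can score below wildtypes. An antibody that shrank clusters and restored staining elsewhere might then appear useless or harmful. I recommended measuring the clusters separately before making any decision.

1. Take seven or eight matched sections per animal. Outline the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, because regions can change in opposing directions.
2. Apply one threshold to all calibrated 8-bit images, and measure positive area within each outline.
3. Run Analyze Particles in ImageJ on that mask, using size 1400–Infinity µm², unrestricted circularity and Show set to Masks. Leave out watershed, which splits clusters, and hole filling, which inflates them.
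4. Treat that cutoff as a starting value for 40 µm sections at 10×. Check on pilot overlays that visible clusters remain and most isolated cells disappear. Some wildtype signal can survive, but large networks mean the threshold and cutoff need revisiting. Fix both before comparing groups.
5. Measure retained area within the original outlines. For each animal and region, total coverage is 100 × Σ positive area / Σ region area, and clustered coverage is 100 × Σ retained area / Σ region area.
6. Compare groups on both, accounting for litter and multiple comparisons, and repeat with nearby settings.
7. Use the amyloid channel to confirm that clusters surround plaques. Since the antibody may change plaque burden, also examine clustered coverage divided by plaque load in plaque-bearing animals. A change in plaque load alone can move this ratio.

I added that reduced total coverage has only thin support, and increases are more commonly reported. He should check how his vehicle group differs from wildtype on both measures before interpreting the antibody's effect.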